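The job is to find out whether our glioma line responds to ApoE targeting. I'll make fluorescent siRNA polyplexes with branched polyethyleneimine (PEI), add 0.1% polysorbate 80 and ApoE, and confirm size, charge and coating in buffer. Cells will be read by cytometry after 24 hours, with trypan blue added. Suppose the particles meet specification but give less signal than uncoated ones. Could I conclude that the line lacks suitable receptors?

Surface-stuck particles might ordinarily distort the comparison, but trypan blue quenches those. What bothers me is using a reagent's appearance to vouch for its competence. Passing an easy test leaves the harder requirements open, so competence gets overestimated. After some drugs, Leishmania parasites still glow and exclude death stains, yet their cultures mostly fail to grow back.

My well-coated particles could be just as deceptive. If they can't deliver, I'd be attributing their defect to the cells and abandoning a potentially suitable line.

In fact, this recipe should give low uptake without any receptor shortage. The precoat that works for solid nanoparticles wipes out PEI polyplex uptake, even with ordinary size and charge and more ApoE attached. Whether they break up in medium remains unproven.

I'll drop polysorbate and incubate the polyplexes directly with 12.5 µg/mL ApoE for an hour. PEI gains only about 15%, so a hydrophobic polymer should offer a clearer effect. Then I'll test receptor involvement by competition with receptor-associated protein.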